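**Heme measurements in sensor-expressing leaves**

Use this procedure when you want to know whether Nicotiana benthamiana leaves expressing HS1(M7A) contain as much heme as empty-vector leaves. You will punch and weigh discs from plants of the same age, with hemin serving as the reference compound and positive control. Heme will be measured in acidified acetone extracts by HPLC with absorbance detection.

Hemin misleads when living N. benthamiana discs are bathed in it without surfactant, because HS1(M7A) then shows no detectable change. Not every lab finds this, so imaging work calls for a check in your own tissue, with 5-aminolevulinic acid and gabaculine as controls. Here hemin goes onto a column, and neither uptake nor a sensor response is required. Use it as usual.

1. Prepare fresh hemin stock and shield it from light, because stored solutions deteriorate.
2. Dilute at least five standards in the sample solvent, spanning the expected range, so that every extract can be read by interpolation.
3. Inject a blank, the standards and the extracts under identical conditions, monitoring near 400 nm, where heme absorbs strongly.
4. Match retention time and spectrum to the standard, since other leaf pigments also absorb there.
5. Extract paired portions of homogenate with and without a known hemin spike to measure recovery.
6. Convert peak areas to amounts with the hemin curve and divide by fresh weight to allow for unequal samples. Compare the two groups on that basis.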